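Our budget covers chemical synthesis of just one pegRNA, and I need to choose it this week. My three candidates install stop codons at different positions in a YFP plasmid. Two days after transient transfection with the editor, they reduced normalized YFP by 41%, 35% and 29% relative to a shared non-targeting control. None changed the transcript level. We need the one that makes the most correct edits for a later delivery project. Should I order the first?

Hold the order, because the ranking could change. Each reduction may include protein lost simply because a nickase was targeted to YFP, which can occur with steady mRNA and may differ among guides. Repeat the experiment, giving every candidate its own control with that pegRNA and an H840A nickase lacking reverse transcriptase. That control's drop from the non-targeting signal is the candidate's background. At 48 hours, also deep-sequence each target. Buy the pegRNA with the highest fraction of exact edits among all aligned reads, after checking its indels separately.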